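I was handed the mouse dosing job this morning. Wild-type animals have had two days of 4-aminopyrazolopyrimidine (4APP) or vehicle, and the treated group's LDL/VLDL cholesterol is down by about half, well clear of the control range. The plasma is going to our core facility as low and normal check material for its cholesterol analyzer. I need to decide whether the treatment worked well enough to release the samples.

What does this number have to prove? It would fall short if we were testing oxidized LDL, because mice keep oxidizing the particles left after 4APP. Half as much LDL, twice as oxidized, gives about the same exposure, and I would have to measure oxidized LDL per mL.

But these samples will check a cholesterol analyzer. The facility needs plasma with less cholesterol, which is exactly what was measured. I will confirm that the assay controls passed, record each sample's concentration, and release the aliquots. No oxidation assay is needed.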